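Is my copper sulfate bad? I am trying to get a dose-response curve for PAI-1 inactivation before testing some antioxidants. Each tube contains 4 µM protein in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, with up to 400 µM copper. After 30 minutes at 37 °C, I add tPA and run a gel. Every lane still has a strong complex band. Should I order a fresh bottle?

**Best answer:** Your bottle is probably fine. At 250 mM, ammonium sulfate protects PAI-1 against copper as well as latency, and even 1000 µM may leave more than half the activity. Use that buffer only for keeping the protein cold. Right before adding copper, exchange into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and repeat your series with a matching zero-copper tube. Look for half the control activity near 150 µM. That is only a rough guide, so run your old buffer alongside to confirm that the response appears.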